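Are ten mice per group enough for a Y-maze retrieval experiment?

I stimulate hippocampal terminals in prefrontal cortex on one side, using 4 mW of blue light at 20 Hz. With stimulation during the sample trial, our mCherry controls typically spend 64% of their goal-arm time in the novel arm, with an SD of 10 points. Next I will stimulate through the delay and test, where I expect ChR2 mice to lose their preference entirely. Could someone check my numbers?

Ten is enough only if your controls stay near 64%, and you should plan for 50–55%. Mice without opsin can tolerate sample-trial light yet lose their preference when it runs through the delay and test, even at a few milliwatts. Flashes may distract them just as you start scoring, although that explanation is untested and the evidence for the effect is narrow.

For 80% power at two-sided 5%, n per group is roughly 16 × SD²/D². With total abolition, D is the control mean minus 50. Your SD gives nine mice at 64%, 64 mice at 55%, and nothing to detect at 50%.

Before injecting the cohort, cover the ferrule and implant and habituate to flashing outside the maze. Neither is a proven fix, so pilot separate tethered mCherry groups with no light, your old timing, and your new timing. Continue only if the new timing leaves preference clearly above chance, and recalculate from that group. If it does not, consider novel-object recognition, bearing in mind that it tests a somewhat different kind of memory.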